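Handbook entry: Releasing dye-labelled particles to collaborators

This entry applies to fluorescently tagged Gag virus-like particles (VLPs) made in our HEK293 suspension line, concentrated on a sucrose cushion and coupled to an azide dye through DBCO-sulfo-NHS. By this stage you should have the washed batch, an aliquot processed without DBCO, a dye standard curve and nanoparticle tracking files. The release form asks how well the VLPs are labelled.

1. Calculate f = 1 − Gag-fluorescent count/scattering count. This estimates the share of extracellular vesicles, which co-purify and can hold almost all the dye despite their common origin with VLPs.
2. Determine mean dyes per particle, M, subtracting the no-DBCO aliquot to remove background. Never release on M alone, because it can reach many hundreds while over nine in ten VLPs look unlabelled.
3. Label mock-transfection vesicles identically to obtain their dyes per particle, E. Match vesicle concentration and culture history, since history can shift uptake about twofold.
4. Report (M − fE)/(1 − f) with propagated errors. This is the dye left per VLP once vesicles are accounted for, assuming that the mock is representative.
5. Image both colours, pairing peaks within about 200 nm, or one particle diameter. Report double positives over all Gag positives to measure VLP labelling directly. Compare brightness too, because confocal negatives may still carry tens of dyes.
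6. If both tests point to vesicles, offer those as the carrier or try genetic display, since raising M need not label the VLPs.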